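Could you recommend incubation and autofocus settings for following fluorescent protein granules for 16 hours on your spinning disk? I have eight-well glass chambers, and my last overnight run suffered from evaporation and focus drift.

I don't have a microscope of my own, but on most spinning disks I'd use 37 °C, 5% CO2 and at least 90% humidity. Warm the enclosure for three hours and let the mounted slide settle for 30 minutes, since most drift is thermal.

Use 300 to 400 µL per well, fill spare wells with sterile water, top up the humidifier and keep the lid on. If evaporation persists, overlay with embryo-tested mineral oil, unless you're using hydrophobic drugs.

Run hardware autofocus at every position, imaging every 10 minutes with low laser power, 100 ms exposures and a 10 µm stack in 0.5 to 1 µm steps. Without hardware autofocus, use software focusing in brightfield to limit bleaching. Spread immersion oil under all imaged wells beforehand so the focus lock survives stage travel.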